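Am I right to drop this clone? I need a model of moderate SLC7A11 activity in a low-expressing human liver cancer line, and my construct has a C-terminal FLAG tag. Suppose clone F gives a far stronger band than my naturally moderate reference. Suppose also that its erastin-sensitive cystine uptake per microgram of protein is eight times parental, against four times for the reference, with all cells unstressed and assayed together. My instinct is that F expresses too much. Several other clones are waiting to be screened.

Yes, drop F as your moderate model.

There is a circumstance in which rejecting a strong band costs you the right clone. Low-expressing human cancer cells given C-terminally tagged SLC7A11 can need more of the protein than a naturally moderate line to achieve similar cystine uptake, despite the broad agreement between abundance and uptake in unmodified lines. Had the band been your only evidence, I would have told you to measure transport first. Had F shown a strong band with about fourfold uptake, I would have told you to keep it.

Your uptake figures settle the matter. Eight divided by four is two, so F imports twice as much cystine as the line it is meant to resemble. You are comparing unstressed cells in the same assay, with protein normalisation and a specificity control, and the result agrees with your reading of the blot. F is approaching the roughly tenfold uptake typical of naturally high lines.

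That overshoot could affect your conclusions. Under 1 mM hydrogen peroxide, for example, overexpression giving around five times parental uptake is protective, while around nine times greatly increases death. You would not want F's behaviour reported as the effect of moderate activity.

Continue the screen in the ordinary way:

1. Remove F from the shortlist. If you save a vial for another purpose, mark it as eight times parental uptake.
2. Grow the remaining clones alongside the parent and reference, and blot them as planned. Those with bands between the reference and F are still candidates.
3. Put them through the same uptake assay, again with unstressed cells and erastin controls.
4. Divide each clone's uptake per microgram of protein by the parent's, and compare it with the reference from that run.
5. Expand and bank the clone that lands at the reference's level, about fourfold in your example.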